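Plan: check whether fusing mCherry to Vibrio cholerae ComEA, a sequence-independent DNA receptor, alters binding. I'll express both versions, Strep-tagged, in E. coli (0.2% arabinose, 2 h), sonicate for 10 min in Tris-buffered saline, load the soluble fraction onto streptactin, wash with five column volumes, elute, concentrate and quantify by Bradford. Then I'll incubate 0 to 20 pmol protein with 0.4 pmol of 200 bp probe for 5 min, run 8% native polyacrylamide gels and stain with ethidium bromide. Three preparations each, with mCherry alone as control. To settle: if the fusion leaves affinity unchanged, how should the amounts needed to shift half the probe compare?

Consider what ComEA meets on its way to your gel. During ten minutes of sonication, it is surrounded by sheared E. coli chromosome, all of which is ligand for a sequence-independent receptor. It binds and carries those fragments onto the streptactin. Nothing in your plan digests them, and five column volumes at ordinary salt are unlikely to strip them, because a fragment released by one immobilised ComEA is still held by its neighbours. The complexes then elute and concentrate together, and Bradford counts occupied and free protein alike.

When ComEA finally meets your probe, much of it is probably already bound to DNA. Even if it exchanges within five minutes, that DNA remains as a competitor. Would there be enough to matter? Your probe supplies 80 pmol of base pairs, about 50 ng. At a rough 5 to 10 bp carried per protein, 20 pmol of ComEA would bring 65 to 130 ng, so every addition of protein also adds substantial competitor. Ethidium will stain this too, giving smears or signal in the wells that could pass for shifted probe. The mCherry control will look clean because it carries no DNA, and all three preparations could repeat the same bias.

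For clean, equally active proteins, unchanged affinity would mean equal molar amounts at half-shift. As planned, I expect both midpoints to be inflated or unreadable, and they need not match, since each depends on that preparation's DNA load. Treat with DNase plus magnesium and calcium, wash on the column with about 1 M NaCl to remove fragments and nuclease, and return to binding buffer. Check for an A260/A280 of roughly 0.6 to 0.7 and a blank ethidium-stained lane of 20 pmol protein without probe, allowing for mCherry's own fluorescence. Then compare loss of free probe per mole of protein.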